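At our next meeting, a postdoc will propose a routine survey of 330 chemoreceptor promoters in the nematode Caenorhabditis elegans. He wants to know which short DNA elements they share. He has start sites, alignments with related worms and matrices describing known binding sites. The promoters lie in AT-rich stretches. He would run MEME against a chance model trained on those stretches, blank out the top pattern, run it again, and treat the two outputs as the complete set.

Masking the top pattern is useful, but both runs share one background model. In mouse olfactory receptor promoters, MEME misses the real, AT-rich homeodomain motif under a local background even after the dominant motif and TATA boxes are masked. It finds homeodomain-like motifs once genome-wide promoters supply the background. Worms need not follow mice, but a similar miss would leave both his outputs incomplete.

I would have him discard near-duplicates and save some promoters for validation. Alongside a second-order local Markov background, he should build one from 1-kb promoters throughout the worm genome, then perform the masked and unmasked searches identically under each. Known sites absent from every output should be sought directly with his matrices.

Any added AT-rich motif should face the same search on a few dinucleotide-preserving shuffles and be dropped if it scores as highly there. For the rest, he should check conservation or compare the saved promoters with their own shuffles. I would approve the survey with those changes, admitting only the extra motifs that pass both stages.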